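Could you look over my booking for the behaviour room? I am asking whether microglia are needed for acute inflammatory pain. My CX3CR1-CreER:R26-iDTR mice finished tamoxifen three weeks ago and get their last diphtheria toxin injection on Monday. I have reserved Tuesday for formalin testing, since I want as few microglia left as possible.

A Tuesday result could credit microglia with the work of dorsal root ganglion macrophages, which also promote pain and die despite the three-week wait. Move both the formalin injection and the scoring to Thursday, three days after the last dose. Ganglion macrophage numbers should then be restored, with spinal microglia still mostly gone. Support for this timing is limited, so stain the tested animals' cord and ganglia for Iba1 and paw skin for F4/80. Only the cord should be depleted relative to controls. A selectively weakened second phase cannot establish specificity.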